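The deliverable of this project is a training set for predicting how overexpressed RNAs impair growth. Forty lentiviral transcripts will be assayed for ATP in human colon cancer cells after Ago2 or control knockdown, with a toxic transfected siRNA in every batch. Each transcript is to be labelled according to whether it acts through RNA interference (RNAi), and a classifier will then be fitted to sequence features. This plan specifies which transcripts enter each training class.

Rationale. The negative class is the main risk to the classifier. In HCT116 derivatives, transfected seed-acting siRNAs lose their toxicity upon Ago2 loss, whereas lentiviral shRNAs retain it. Labels justified by siRNA rescue could therefore place RNAi-acting transcripts among the negatives. As results differ between laboratories, we will check the behaviour of our cells in every batch.

Controls. Each batch will include the seed-acting lentiviral hairpin shL3 and a scrambled hairpin at MOI 3 in both backgrounds, selected and reseeded with the transcripts. Western blotting will confirm knockdown.

Calculation. ATP at 120 hours after reseeding will be divided by the corresponding empty-vector or scrambled value. Rescue is this ratio under Ago2 knockdown minus the ratio under control knockdown. We will evaluate shL3 first.

Assignment. Rescued transcripts will form the positive class. The negative class will be called "evidence against RNAi", since identically delivered guides can differ in Argonaute dependence. An unrescued transcript will enter it only when shL3 is rescued in its batch. All other unrescued transcripts will be withheld from training, regardless of the siRNA result.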